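Dear colleague,

The job of PROFUMO is to divide resting brain scans into overlapping networks, whose number you choose. Ask for few, and their connections come out denser and less consistent between people, probably because distinct signals must share one time course. The restriction you imposed returns looking like a finding about the brain. Now to your proposal.

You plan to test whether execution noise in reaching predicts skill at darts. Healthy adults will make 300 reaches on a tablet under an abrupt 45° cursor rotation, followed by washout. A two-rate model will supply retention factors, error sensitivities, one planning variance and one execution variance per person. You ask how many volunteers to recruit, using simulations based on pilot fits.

You too have restricted the model beforehand, by making each variance serve for the whole session. Whatever a model cannot express tends to leak into the parameters it can adjust. Your constant variances correspond to the coarse networks, and your execution estimate to the doubtful connections. Planning noise in the fast learning process appears to grow with that process's state. Omitting this inflates execution variance, perhaps by half, and understates planning variance, so you would size the study around a contaminated measure.

Before settling recruitment, fit the pilot with fast planning variance s² + κ²x_f², where x_f is the fast state. Also fit constant noise, and execution noise that grows with the previous error. AIC may barely separate them, so subtract each person's noise-free trajectory and follow the residuals' lag-one autocovariance in 21-trial windows. Extra planning noise raises it after rotation onset, whereas extra execution noise lowers it. Compare the group average with identically processed simulations, and calculate your sample size from the model that reproduces it.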